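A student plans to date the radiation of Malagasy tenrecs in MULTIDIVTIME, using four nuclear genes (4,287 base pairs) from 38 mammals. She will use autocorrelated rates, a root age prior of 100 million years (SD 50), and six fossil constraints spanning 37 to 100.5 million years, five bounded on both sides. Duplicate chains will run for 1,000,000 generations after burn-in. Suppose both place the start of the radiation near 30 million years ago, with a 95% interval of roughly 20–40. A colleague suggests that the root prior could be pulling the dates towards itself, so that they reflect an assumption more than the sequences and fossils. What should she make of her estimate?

Each input does something beyond its obvious job. The root prior sets an overall timescale, but because younger nodes are placed relative to the root, it also influences their ages. Without calibrations, that influence would be strong, since sequences alone cannot separate rate from time. Here, however, the prior is broad, with a standard deviation half its mean, while five constraints bound internal nodes on both sides. Stretching the whole tree soon violates those bounds. Moving the tenrec date from 30 to 40 million years would require a one-third stretch, or a large local rate change that so diffuse a prior has little power to force. Its likely effect is a shift of roughly a million years or two at most.

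The fossil constraints, besides supplying the scale, exclude all ages outside their limits, so the interval assumes that they are correct. The autocorrelated model, besides permitting rate variation, smooths it between neighbouring branches, which could matter if tenrecs accelerated abruptly. Both deserve stating as assumptions, but nothing given suggests an error exceeding the generous 10 million years allowed on either side. The duplicate chains show that sampling is reproducible, although their agreement cannot test a prior that they share.

She can reasonably report that the radiation began about 30 million years ago, with a 95% credibility interval of 20–40, conditional on her calibrations and clock model. The root prior is unlikely to be driving that result. Rerunning with root means of, say, 80 and 150 million years would answer her colleague cheaply, and should leave the tenrec date nearly unchanged.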